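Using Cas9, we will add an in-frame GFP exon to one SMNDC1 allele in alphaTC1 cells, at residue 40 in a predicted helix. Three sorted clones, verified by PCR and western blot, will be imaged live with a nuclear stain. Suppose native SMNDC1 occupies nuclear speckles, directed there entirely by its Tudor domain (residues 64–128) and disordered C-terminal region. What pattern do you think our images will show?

The pattern depends on whether the insertion leaves the targeting regions working. GFP placed at residue 40 will probably interrupt the predicted helix and could impair whatever that helix normally does. To change localization under the stated assumption, however, it would have to unfold or mask the Tudor domain or the C-terminal region. The Tudor domain folds independently and begins 24 residues away, while the disordered region is farther along and has no fold to lose. GFP also has its two ends fairly close together and often folds well as an internal insertion. Local damage is therefore plausible, but loss of targeting is unlikely.

A second possibility is that the new exon is skipped or the fusion is degraded. Skipping would mainly dim the signal, while enough free GFP to obscure the pattern would show on a GFP western blot. Sorted fluorescent clones with a fusion of the expected size largely answer both concerns. Expression from the native locus also keeps the protein near its usual abundance, so its binding sites should not be swamped.

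The images should show nuclear GFP concentrated in multiple irregular speckles over a weaker diffuse nucleoplasmic signal, similarly in all three clones. The speckles should lie in regions of low DNA staining, largely avoiding nucleoli and the bright chromocentres of these mouse cells, with little cytoplasmic signal except during mitosis. The tagged protein should thus reproduce native localization, although that alone would not establish that it retains normal splicing function.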